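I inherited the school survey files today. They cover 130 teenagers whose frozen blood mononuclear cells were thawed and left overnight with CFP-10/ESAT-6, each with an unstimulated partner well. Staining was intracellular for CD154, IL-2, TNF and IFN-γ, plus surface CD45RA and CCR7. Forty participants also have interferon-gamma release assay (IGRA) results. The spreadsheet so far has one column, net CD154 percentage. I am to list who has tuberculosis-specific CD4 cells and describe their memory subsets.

My first impulse is to tick everyone whose net value exceeds zero. But what would that value look like in someone with no specific cells? Suppose CD154 background is 0.6% and each well holds 40,000 CD4 cells. The 95% counting error on the difference is 1.96 × √(2 × 0.006 × 0.994/40,000), or about ±0.11 percentage points. Chance alone would put about half of such people above zero, and non-specific activation during stimulation would add more. I could badly overcount.

So the main decision is to change the readout. IL-2, TNF and IFN-γ are usually scarce before IGRA conversion and climb afterwards, which overnight CD154 may fail to do.

First I'll reopen the files and look at every marker's unstimulated level. Then I'll gate CD4 cells making at least one of the three cytokines, with or without CD154. Cells showing only CD154 get their own column.

Next I need positive and total counts from each pair of wells to feed into the Bayesian mixture model MIMOSA. If I can't get it running, one-sided Fisher's exact tests with Benjamini–Hochberg adjustment will do. A teenager makes my list by meeting both conditions: a false discovery rate no higher than 0.01, and a stimulated frequency at least triple the background. Going from 0.20% to 0.28% fails however small the p-value is.

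I'll describe CD45RA and CCR7 only in those who pass. In anyone else I'd largely be phenotyping background.

Does the worry apply to our assay? It rests on limited data, labs disagree, and cytokine-negative cells aren't proven artefacts. I'll check how well each readout separates IGRA-positive from IGRA-negative participants among the forty, and ask whether anyone has vials from before and after conversion. My report must also say that these thresholds will miss some weak, genuine responses.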